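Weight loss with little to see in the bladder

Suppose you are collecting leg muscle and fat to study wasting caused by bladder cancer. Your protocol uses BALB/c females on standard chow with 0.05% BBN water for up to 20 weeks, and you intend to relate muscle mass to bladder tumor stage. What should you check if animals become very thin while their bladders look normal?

Look first for invasive carcinoma in the renal pelves and ureters. It is the main cancer in Japan SLC BALB/c females fed MF chow, and the likeliest explanation for their wasting. Other stocks and chows need their own confirmation. Poor drinking is a tempting diagnosis, but these mice lose weight with normal intake, and staging only the bladder would classify many cancer-bearing muscle donors as tumor-free.

Review the bottle weights and euthanize animals that reach humane endpoints. Section the bladder, each renal pelvis and each ureter along its whole length, because one side is often spared. Do the same for carcasses and scheduled kills. Where tissue is unusable, report incidence with those animals counted both ways.

Check the feed records too, and keep the diet fixed. Purified AIN-93G lacking added alanine, fed from a week before BBN, prevents both upper tract cancer and severe weight loss through week 17, while still allowing bladder cancer.

If thin mice lack upper tract tumors, investigate other causes, including toxicity and nonmalignant obstruction. If they have them, describe the muscle as coming from an upper tract cancer model, and use C57BL/6J males for questions specific to the bladder.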